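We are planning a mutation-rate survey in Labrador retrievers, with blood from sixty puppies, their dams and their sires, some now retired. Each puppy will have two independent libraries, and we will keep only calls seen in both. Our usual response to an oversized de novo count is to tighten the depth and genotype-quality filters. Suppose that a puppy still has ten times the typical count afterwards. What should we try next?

Random sequencing error would be most people's first thought, but it will rarely repeat in two independent libraries.

What interests me is that you read each ancestor from one renewable tissue, while inheritance runs through another. A tissue's cells can be replaced by a lineage missing some of the original genome. Whatever that lineage dropped then seems to arise from nowhere in the next generation, and the data can be of excellent quality.

In people, a blood clone with a deletion can hide a parent's transmitted haplotype and give the child hundreds of apparent mutations. I don't know how often this occurs in dogs, so treat it as a suspicion. It would, however, explain a count that resists filtering, and it would inflate your rate and wrongly mark a sire or dam as a hypermutator.

Next, therefore, test for a somatic loss in parental blood. Map the puppy's calls and see whether most occupy one region of one chromosome. If so, compare both parents' heterozygosity there with that of other dogs, and search for a few alternate reads, including at rejected sites. Purebred dogs have long inherited runs of homozygosity, so a run alone proves little. Genotype a skin sample from the suspect parent, which should be heterozygous for the puppy's variants if its blood has lost them. In that case, mask the region and recount before saying anything about that animal's germline.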